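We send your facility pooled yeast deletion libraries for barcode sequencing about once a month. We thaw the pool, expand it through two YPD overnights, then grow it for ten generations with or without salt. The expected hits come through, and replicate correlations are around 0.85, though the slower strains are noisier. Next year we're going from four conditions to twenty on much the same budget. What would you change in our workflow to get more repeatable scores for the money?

We would drop the two YPD overnights first. They deplete slow strains before the experiment starts, and the resulting low counts are the likeliest source of your noise. Make a year's supply of single-use aliquots from your earliest pool, recover each for one or two doublings, and split that culture across conditions, saving a time-zero pellet.

Keep at least 300 cells per strain at every transfer, ideally 1,000, or about five million cells for a genome-wide pool. Dilute before cultures leave log phase and harvest by generations rather than hours. Pilot each stress to slow wild type by about 20%, since harsher doses push sensitive strains below reliable counts.

For twenty conditions, run large batches sharing four or so untreated controls, with three replicates per condition started from separate aliquots. Score against controls from the same batch, using a count-based model. Pay for this by multiplexing more heavily and submitting frozen samples together, as one to two million reads per sample is usually enough. Use about 100 ng of genomic DNA per PCR and minimal cycles to avoid another bottleneck.

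Before committing, downsample your existing reads to a half and a quarter. If scores barely change, you can cut depth accordingly. If the slow strains matter particularly and remain scarce, screening them as a separate small pool is cheaper than sequencing everything deeper.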